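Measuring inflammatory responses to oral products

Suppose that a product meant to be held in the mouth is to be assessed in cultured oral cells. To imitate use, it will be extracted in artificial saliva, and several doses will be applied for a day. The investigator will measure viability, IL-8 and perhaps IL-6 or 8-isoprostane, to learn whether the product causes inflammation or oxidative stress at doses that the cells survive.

The customary approach is to confirm that the vehicle spares viability and then compare extracts with untreated cultures. However, living cells can respond strongly to a vehicle. In primary oral epithelial monolayers in EpiLife, a day's exposure to 5–20% v/v protein-free DIN 53160-1 saliva elevates IL-8 with dose, by as much as about 15-fold, while MTT remains normal. This unexplained response can imitate or conceal a product's action. Its size with other donors, cells or media is unsettled, so begin with measurements in the intended system.

1. Use three-dimensional tissue where practical. EpiOral shows no consistent IL-8 elevation over apical buffer with protein-free or complete saliva, even undiluted. Other markers do move: both recipes reduce IL-6 in full-thickness ORL-300-FT, and undiluted complete saliva increases 8-isoprostane by at least half in that tissue and in ORL-200. Protein-free saliva on ORL-200 has fewer vehicle effects and is a sensible starting point.
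2. Measure every planned endpoint with saliva alone. Give tissues 20–100% apically, with buffer and air-exposed controls. Give monolayers 5, 10, 15 and 20%, with a medium control.
3. Apply a known IL-8 inducer with and without saliva. Accept an unchanged blank only when induction survives in saliva.
4. If monolayers are essential and their blank responds, try reducing the saliva or extracting in medium. Both remedies are unproven, including doses under 5%, so repeat the measurements afterward.
5. Assay any extract that is strengthened to offset a smaller volume. With snus, roughly a sixth of the nicotine goes unrecovered at 10% w/v loading, and roughly a third at 30%.
6. Select recipe, percentage and model as one decision, favoring small blank responses across all endpoints.

In the main experiment, dilute the extract with blank saliva so that every dose contains the same total amount. Report the blank relative to medium or buffer, and calculate the product's effect relative to that matched blank.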